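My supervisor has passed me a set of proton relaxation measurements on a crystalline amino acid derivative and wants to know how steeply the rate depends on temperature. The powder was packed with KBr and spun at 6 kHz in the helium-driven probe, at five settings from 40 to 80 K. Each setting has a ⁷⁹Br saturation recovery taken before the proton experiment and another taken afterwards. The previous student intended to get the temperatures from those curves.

My first question is whether bromine T1 can carry the temperature axis alone. Around 300 K I would doubt it. There it barely changes with temperature, frictional heating can take it outside its calibration, and it can give a badly stretched span that still matches the settings. I would then measure the bromine shift too and let a proton thermometer settle the scale.

But these runs were at 40 to 80 K. The relation covers roughly 20–296 K, and over my interval it predicts a fall from about 9.5 s to 1.2 s. That is at least 3% per kelvin, so a 2% fitting error costs less than a kelvin. The weakness I was thinking of is absent, and the student's plan is right.

1. I will fit each recovery, making sure that the longest delays reach the plateau. The coldest point needs delays approaching a minute.
2. I will solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ numerically, with T1 in seconds and T in kelvin. The function falls steadily, so each curve gives one answer.
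3. I will compare the readings before and after each proton run. Reports on KBr's performance are not uniform, and these pairs let me check stability and repeatability on our equipment. Where they agree, I will use their mean.
4. I will fit the proton rates against those temperatures, carrying the recovery uncertainties through to the slope.
5. I will state that temperatures came from the ⁷⁹Br T1 of KBr packed with the sample.

There is no reason to book more instrument time. The methanol formula stops at about 180 K, and T1 is usually the better of the two KBr thermometers in this cold. I can start fitting this afternoon.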